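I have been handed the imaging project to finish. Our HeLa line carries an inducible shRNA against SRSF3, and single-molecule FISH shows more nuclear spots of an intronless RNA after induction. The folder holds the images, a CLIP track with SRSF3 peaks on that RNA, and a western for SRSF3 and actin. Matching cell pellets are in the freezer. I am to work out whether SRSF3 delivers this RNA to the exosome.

What else would give me more spots? In HeLa, removing SRSF3 also lowers RBM7, ZCCHC8 and MTR4, which make up the exosome adaptor NEXT. An RNA that has lost its decay machinery will look just like one that has lost its targeting factor. Counting single molecules cannot separate them, and CLIP only shows binding.

So the pellets come first. I will blot induced and uninduced cells for all three NEXT subunits, plus SRSF3, RRP40 and actin. I need dilutions of uninduced lysate alongside, since the size of the loss is unsettled and I must measure ours. I will also assay a promoter upstream transcript, a known NEXT substrate, in nuclear RNA, with RRP40 knockdown as the positive control. If it rises with our RNA, I should suspect a general decay defect.

For directness, I want to mutate the binding sites and measure decay in uninduced cells, counting cytoplasmic spots too because SRSF3 assists export. Meanwhile, my draft will say that SRSF3 promotes turnover, either directly or by maintaining NEXT.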